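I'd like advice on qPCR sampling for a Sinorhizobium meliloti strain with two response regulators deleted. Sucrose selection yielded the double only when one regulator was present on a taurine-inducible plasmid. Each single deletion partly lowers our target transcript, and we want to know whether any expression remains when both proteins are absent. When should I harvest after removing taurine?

Hold off harvesting, because any remaining transcript could reflect promoter leak. The mutant may survive unaided even though building it took help. Passage it in rich medium lacking taurine and antibiotic, replica plate, and PCR-check the first drug-sensitive isolates. Compare their genomes with the parent and uncured stock. Should another gene be altered, restore it to test growth, and knock it out alone to test your transcript. Then do qPCR beside plasmid-free controls, with neither additive. This won't work for every pair. If healthy, unsuppressed isolates prove unobtainable, withdraw taurine and quantify residual regulator.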